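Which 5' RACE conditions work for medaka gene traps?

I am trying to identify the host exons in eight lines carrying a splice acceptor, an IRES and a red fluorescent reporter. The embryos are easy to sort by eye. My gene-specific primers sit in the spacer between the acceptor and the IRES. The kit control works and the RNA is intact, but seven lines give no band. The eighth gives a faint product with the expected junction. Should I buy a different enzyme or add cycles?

Change the primer locations first. Your spacer is present in the DNA, but you have not shown that it is in most of the mature RNA. Host exons can join a cryptic acceptor just ahead of the reporter, cutting out the spacer and IRES while still giving good fluorescence. No enzyme can recover a transcript using primer sites that it lacks. Your faint band does not exclude this, since nested PCR can amplify a rare, correctly spliced form.

Put all three antisense primers within the red reporter's coding sequence, which the transcripts responsible for the color must contain. Taking the start codon as position 1, reverse transcribe from around 200–300, run the outer PCR from 120–180, and run the inner PCR from 50–100. Check that none also matches another fluorescent marker in your stock.

Repeat RACE on all eight lines, including the apparent success. Do not reject a band because it is smaller than the map allows. Losing the IRES shortens the product, so sequence those bands too.

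Align each sequence to the cassette, beginning in the reporter and moving toward the 5' end. The point where agreement stops is your candidate junction. Remove all cassette bases, then align the remainder to the medaka genome.

A genuine junction should come directly after an AG in the cassette and at a splice donor in the host. The host exon may be untranslated, unannotated and tens of kilobases ahead of the coding region. Use genomic flanking PCR to verify that the insertion sits downstream of it and faces the right way.

Lastly, see whether independent lines share an acceptor. If it removes the IRES, the host reading frame may matter for translation.

This diagnosis rests on limited evidence from another species, and the primer scheme is an inference. Your new sequences will test it. If they show that the spacer is retained, priming there is reasonable.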